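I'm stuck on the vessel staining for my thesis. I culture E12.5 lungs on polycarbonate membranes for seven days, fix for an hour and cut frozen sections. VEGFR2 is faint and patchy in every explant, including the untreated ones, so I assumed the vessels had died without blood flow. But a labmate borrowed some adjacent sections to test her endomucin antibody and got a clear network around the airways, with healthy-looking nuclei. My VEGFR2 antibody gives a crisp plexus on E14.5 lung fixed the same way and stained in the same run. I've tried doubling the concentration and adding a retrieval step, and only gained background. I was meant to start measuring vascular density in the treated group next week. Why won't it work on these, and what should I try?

Most likely your antibody is working and the vessels have turned down VEGFR2 in culture. It can be an unreliable marker in week-old lung explants, even untreated ones, while endomucin remains usable. The endomucin network shows that endothelium survives, and your E14.5 control largely clears the fixation and staining. The cause is uncertain, though VEGF signalling and flow both change in an explant. I'd stop optimising that stain.

Measure density with endomucin instead, adding ERG to count endothelial nuclei. This week, stain a few untreated and treated explants for both, with CD31 on adjacent sections. If they agree, start next week as planned. If treatment alters endomucin itself, use CD31 and ERG, provided they label your untreated explants reproducibly. VEGFR2 would be a risky readout anyway, since a change in expression would look like a change in vessel number.

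Measure endomucin-positive area as a fraction of tissue area, excluding airway lumens, because vessels without flow often collapse and are hard to count. Use three to five spaced sections per explant, identical imaging settings and blinded scoring, with each embryo as one replicate.

If you need the explanation for your thesis, stain lungs from days zero, two and seven together. Fading VEGFR2 with persistent endomucin would support downregulation. Should VEGFR2 itself matter, try tyramide amplification, but don't add VEGF to rescue it, as that changes the vessels you're measuring.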